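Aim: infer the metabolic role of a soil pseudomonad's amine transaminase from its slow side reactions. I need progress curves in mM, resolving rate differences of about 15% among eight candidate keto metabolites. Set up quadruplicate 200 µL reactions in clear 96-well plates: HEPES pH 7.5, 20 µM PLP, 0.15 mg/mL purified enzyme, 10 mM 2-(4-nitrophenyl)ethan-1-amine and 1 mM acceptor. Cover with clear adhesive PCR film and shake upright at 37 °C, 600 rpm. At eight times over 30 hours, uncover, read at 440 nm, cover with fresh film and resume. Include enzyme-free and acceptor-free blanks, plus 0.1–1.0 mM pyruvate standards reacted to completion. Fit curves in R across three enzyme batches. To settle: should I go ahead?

Thirty hours at 37 °C invites evaporation and enzyme decay, although resealing should limit the former and added PLP may help with the latter. The tenfold donor excess is reasonable, and your blanks should reveal spontaneous color and acceptor-independent turnover. None of these looks decisive.

The larger issue is what produces the signal. Transamination of this donor gives 4-nitrophenylacetaldehyde, which condenses with remaining amine to form a red precipitate. That is useful for spotting activity, but a reading at 440 nm will depend on particle size and position as well as amount. Over hours of shaking, the solid can clump, gather in the center or coat the walls, and any that reaches the film is discarded at each change. Curves could flatten or fall while turnover continues, with distortions that could easily exceed 15%.

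The pyruvate standards are unlikely to correct this. They make the same pigment, but solid formed quickly need not have the same optical properties as solid accumulating slowly. The blanks contain too little precipitate to reveal the problem, and replicate wells may share the bias. Leaving the film on or stopping the shaking would still leave an uneven solid. Dissolving it in solvent would help, but the reactive aldehyde can also be lost to protein and side reactions during such long incubations.

I would not go ahead with this readout, as I am fairly confident it risks misranking your acceptors. Instead, quench a separate sealed reaction at each time point and measure the soluble amino product by HPLC or LC-MS against authentic standards, derivatizing if needed. As one further precaution, compare rates over the early, linear portion, since accumulating aldehyde and precipitate may inactivate the enzyme. That should give true concentrations and a realistic chance of resolving 15% differences.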